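Dear student,

To find mould mutants that cannot build resting bodies, you need a parent that builds them. Laboratory Aspergillus niger makes virtually none on ordinary plates, so parent and mutant look alike. On malt agar with the detergent Triton X-100, for unknown reasons, the parent makes plenty.

Similarly, a drug blocking unsaturated fatty acid synthesis can seem useless against the yeast Cryptococcus in air, yet inhibit it at the carbon dioxide level of tissue, possibly because its membrane changes. Both routine tests omit the condition that exposes the difference.

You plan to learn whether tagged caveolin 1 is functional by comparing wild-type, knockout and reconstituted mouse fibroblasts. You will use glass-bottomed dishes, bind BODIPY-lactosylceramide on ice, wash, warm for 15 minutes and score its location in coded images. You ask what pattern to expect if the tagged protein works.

Your single small dose is the ordinary plate, or the incubation in air: it asks little of the cells. Caveolae bud slowly, and other routes probably carry most early traffic. Expect all three lines to look alike, so that even a useless construct would resemble wild type.

The knockout's missorting can emerge after hours of lipid excess. Keep 5 µM albumin-complexed probe on the cells for 3 hours at 37 °C, wash, and chase for 1 hour, adding LysoTracker near the end. Retain the 15-minute dishes as controls that should match. Laboratories get mixed results, so first check that your knockouts accumulate probe in lysosomes while wild-type cells keep a perinuclear pool. Only then ask whether the tagged protein restores that pool.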